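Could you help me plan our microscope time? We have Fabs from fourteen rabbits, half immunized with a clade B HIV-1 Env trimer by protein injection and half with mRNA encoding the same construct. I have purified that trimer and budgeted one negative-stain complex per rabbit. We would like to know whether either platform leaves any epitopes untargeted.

Budget for twenty-eight complexes. Your immunogen alone can leave real responses unseen, especially at conserved gp41 sites, creating a false gap between platforms. Add a stable, native-like clade B trimer that is new to the rabbits and binds their sera. Incubate each rabbit's Fabs with each trimer separately, matching conditions and particle counts. Count an epitope if either map shows it, then compare platforms per probe and combined. The evidence is still sparse, so test crucial gaps by competition and describe them as "not detected with these probes."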